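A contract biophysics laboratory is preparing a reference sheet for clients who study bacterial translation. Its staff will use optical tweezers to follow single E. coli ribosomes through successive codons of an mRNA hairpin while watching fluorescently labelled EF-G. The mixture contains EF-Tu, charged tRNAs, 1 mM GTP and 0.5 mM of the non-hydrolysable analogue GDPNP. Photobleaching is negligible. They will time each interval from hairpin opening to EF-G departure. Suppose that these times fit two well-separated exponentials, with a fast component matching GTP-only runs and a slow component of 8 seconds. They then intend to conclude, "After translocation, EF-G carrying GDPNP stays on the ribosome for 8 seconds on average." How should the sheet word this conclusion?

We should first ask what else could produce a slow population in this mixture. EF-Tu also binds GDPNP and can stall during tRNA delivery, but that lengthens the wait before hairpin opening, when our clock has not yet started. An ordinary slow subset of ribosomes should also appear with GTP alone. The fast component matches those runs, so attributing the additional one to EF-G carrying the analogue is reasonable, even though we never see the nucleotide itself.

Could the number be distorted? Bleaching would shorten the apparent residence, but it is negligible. We have been assuming that the nucleotide EF-G arrives with is the one it leaves with. Need that hold for eight seconds? If the pocket opens even rarely, GTP can enter and restore the normal exit through hydrolysis. GDPNP competes for each such vacancy, so a larger share of analogue would mean more failed escapes and a longer stay. Our number would then describe the solution as much as the complex.

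We cannot work out the opening rate from these data, and a sealed pocket would fit equally well. A small body of experimental evidence suggests what deduction cannot: raising the analogue's share tends to lengthen the slow component substantially. This points to exchange without demonstrating it directly. A short ratio series at constant total nucleotide, fitting slow lifetime and slow fraction separately, would expose the effect.

We should write, "At a GDPNP:GTP ratio of 1:2, the slow population remains for an apparent mean of 8 seconds after hairpin opening. This is not a fixed lifetime of EF-G carrying GDPNP. It is expected to increase at higher ratios, apparently because bound EF-G escapes by exchanging the analogue for GTP."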